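In a TR-FRET assay of the basic Tat peptide binding TAR RNA, the brightest designs stay bright when the RNA's binding bulge is deleted. Choosing tags and RNA length by brightness therefore selects for nonspecific signal, and the brightest tag gives an assay that responds poorly to a known inhibitor.

Biotinylated peptide with europium-streptavidin is very bright, but it signals strongly with bulge-deleted RNA, and even a 5,000-fold excess of competitor suppresses it poorly. Moving biotin to the RNA also leaves bulge-independent signal, whether streptavidin carries the donor or the acceptor, and even with a FLAG-tagged peptide. Length misleads too: full-length, 59-nucleotide TAR is brighter than short hairpins but stays bright without its bulge.

The causes aren't established. Streptavidin might cluster the biotinylated partner or alter its shape. Longer RNA might bind nonspecifically or bring the dyes closer.

For this pair, use FLAG-tagged peptide, europium anti-FLAG and a 31-nucleotide 5′-Cy5 hairpin with two stabilizing substitutions. The signal is weaker, roughly five to ten times background, but known inhibitors suppress it, and a tenfold excess of unlabeled peptide removes about 70%. An N-terminal tag on the binding motif with a few native flanking residues works.

Whatever your pair, test specificity before optimizing. Read the 665/615 nm emission ratio against a no-peptide background, and check three things:

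- Swapping either partner for an identically labeled binding-site mutant should bring the signal well toward background. Expect some residual signal from bulge-deleted TAR, even in the short hairpin.
- Excess unlabeled wild-type peptide or RNA should compete.
- Unlabeled mutants should not compete.

Then cross-titrate peptide and RNA, and titrate antibody separately. For Tat-TAR in LANCE buffer, signal nearly saturates at 50 nM of each partner and peaks at 2.5 nM antibody, falling with more. A workable schedule is 30 minutes with compounds, then 30 minutes with antibody. Calculate Z′ against competitor-treated wells, because no-peptide wells cannot show that the signal is displaceable. Confirm hits by gel shift and by cell assays with Tat-independent and viability controls.

These failures are known for one peptide-RNA pair in one buffer. Biotinylated RNA still allows displacement in a gel shift, where streptavidin is added after separation. Whether other pairs, full-length Tat or other buffers behave alike in TR-FRET isn't established, so run the same checks there.

If labeled mutants give much less signal, and wild-type competitors suppress the signal while mutant competitors don't, optimize that design. Otherwise, however bright it is, change the detection system or RNA construct and retest before screening.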